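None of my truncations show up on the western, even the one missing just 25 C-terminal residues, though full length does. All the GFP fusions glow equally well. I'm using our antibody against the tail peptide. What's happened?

You've almost certainly deleted the epitope. Your antibody recognises the tail, and peptide antigens are usually only 10 to 20 residues long, so even your smallest C-terminal truncation could remove the whole binding site. The equal GFP fluorescence suggests that the truncations are expressed perfectly well.

Reprobe with anti-GFP, starting at about 1:1,000 or the supplier's recommended dilution. You can use the same membrane, stripping it first or using an antibody from another host species in a separate fluorescence channel. Each fusion should run about 27 kDa above the corresponding untagged fragment. The 25-residue deletion will be only about 3 kDa smaller than full length, so you may need a longer run to separate them. Include untransfected lysate on any fresh gel to identify background bands.

The GFP blot should give you one of these results:

- Bands at the predicted sizes mean that the constructs are fine and you can carry on.
- A strong band near 27 kDa suggests free GFP from cleavage or, if GFP is at the N terminus, an early stop. That would still glow, so check the sequence and prepare fresh lysate with protease inhibitors before trusting any localisation.
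- If full length appears but the truncations are still missing, they may be insoluble and lost in the pellet. Lyse the cells directly in SDS sample buffer to check.

Use anti-GFP for all expression comparisons across the series. If you also need to compare the truncations with endogenous protein, you'll want an antibody against an N-terminal region that they all retain.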